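Ribosome-stalling drugs are meant to hold the protein-making machinery still, so that we can see what is attached to it. With a strong, prolonged dose, however, a regulatory partner can vanish from the picture, probably because the cell reacts by shutting down the start of translation.

Now consider moving bone precursor cells to a new dish. In one common line, that alone turns on a stress signal for several hours. Test a drug that afternoon, and its effect must compete with an already raised baseline. In both cases, getting cells ready has changed the state we came to observe.

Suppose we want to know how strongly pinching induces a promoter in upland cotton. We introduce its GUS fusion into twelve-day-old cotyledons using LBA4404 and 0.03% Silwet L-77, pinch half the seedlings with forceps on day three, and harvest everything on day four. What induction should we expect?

The forceful delivery resembles the heavy drug dose, and the unpinched seedlings resemble those freshly plated controls. Their wound genes are already responding. Expect a high baseline and probably a shrunken induction, which could make a responsive promoter look constitutive. Replated cells can be left to recover, but our bacteria stay in the tissue, so we cannot count on waiting.

We must choose the delivery. LBA4404 produces roughly tenfold more GUS than GV3101 and fourfold more than EHA105, so begin there when detection is the difficulty. But it and Silwet both intensify wound transcription. For this question, use EHA105 with 0.01% Tween 20 throughout. Then compare the wound marker GhWRKY40 in untouched, inoculated, and inoculated-and-pinched seedlings, to see whether pinching still has room to act.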